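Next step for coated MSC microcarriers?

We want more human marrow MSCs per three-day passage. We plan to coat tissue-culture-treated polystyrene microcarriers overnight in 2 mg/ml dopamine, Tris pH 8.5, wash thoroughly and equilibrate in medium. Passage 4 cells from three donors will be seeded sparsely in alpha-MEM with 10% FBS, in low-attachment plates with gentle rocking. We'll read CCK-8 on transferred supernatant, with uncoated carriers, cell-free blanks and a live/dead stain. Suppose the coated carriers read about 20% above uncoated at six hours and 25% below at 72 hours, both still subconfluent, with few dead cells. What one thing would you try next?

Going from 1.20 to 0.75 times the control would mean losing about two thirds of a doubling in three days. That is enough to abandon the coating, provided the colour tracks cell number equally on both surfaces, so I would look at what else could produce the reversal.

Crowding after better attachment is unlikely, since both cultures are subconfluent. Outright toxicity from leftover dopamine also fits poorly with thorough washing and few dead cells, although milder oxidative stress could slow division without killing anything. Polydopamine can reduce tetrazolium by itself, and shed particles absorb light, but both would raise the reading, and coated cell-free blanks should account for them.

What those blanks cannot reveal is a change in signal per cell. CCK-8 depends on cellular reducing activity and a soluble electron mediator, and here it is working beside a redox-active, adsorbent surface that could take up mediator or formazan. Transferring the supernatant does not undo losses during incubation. A constant proportional loss would not reverse the ranking, though, so could the cells be attaching better and then dividing more slowly on the film itself? Nothing you describe excludes that. Washing leaves the film in place, and a cell that cycles slowly still stains as alive.

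Whether polydopamine really acts this way can't be worked out from its chemistry. A small amount of experimental evidence suggests that a substantial coat can slow division by contact, leaving fewer cells with normal activity in each, even though the free material does not. The cause is unsettled and not every lab sees it, but it is my leading suspicion here.

I would give coated and uncoated cultures from all three donors an EdU pulse at about 48 hours, and score the labelled fraction of nuclei. If it is lower on the coating, go back to plain carriers, which already support attachment well. Further washing or a different viability kit would be unlikely to recover the yield.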